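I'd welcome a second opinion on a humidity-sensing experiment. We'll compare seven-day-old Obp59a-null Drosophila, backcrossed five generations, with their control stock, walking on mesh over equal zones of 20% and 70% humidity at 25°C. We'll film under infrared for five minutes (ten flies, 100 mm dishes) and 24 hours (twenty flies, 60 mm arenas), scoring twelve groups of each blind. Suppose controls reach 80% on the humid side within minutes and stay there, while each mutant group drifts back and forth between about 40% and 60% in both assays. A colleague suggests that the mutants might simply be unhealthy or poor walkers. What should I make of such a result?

Your colleague's concern is reasonable in principle, because flies that can't walk stay where they land and could average 50% whatever they sense. But immobile flies would give a nearly fixed score within each group. Yours drift back and forth, which means they keep crossing the boundary. Slow walking could blunt a five-minute result, but in a 60 mm arena the other zone is at most about 3 cm away. Even a very sluggish fly with an intact preference would get there within 24 hours, so you would see delayed accumulation on the humid side.

General sickness has much the same difficulty. It would have to erase the preference from the first minutes through a whole day while leaving the flies moving between zones. If anything, frail flies that lose water readily should have more reason to stay at 70%. A linked mutation surviving the backcrosses is possible, but it would itself have to abolish humidity preference, making it a much less likely cause than loss of a protein found in humidity-sensing hairs.

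I would read this as a real loss of preference for 70% over 20% humidity in the Obp59a mutants, which poor walking or health doesn't plausibly explain. You can document that with boundary crossings and walking speeds from the existing films. The result supports a role in humidity sensing, although behaviour alone doesn't identify which step between detection and choice has failed.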